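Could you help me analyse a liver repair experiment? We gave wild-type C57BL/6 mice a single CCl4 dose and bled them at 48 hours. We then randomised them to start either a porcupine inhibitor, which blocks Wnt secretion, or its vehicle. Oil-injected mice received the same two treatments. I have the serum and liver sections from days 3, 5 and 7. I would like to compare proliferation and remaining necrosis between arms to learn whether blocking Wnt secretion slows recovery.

Your direct comparison is appropriate. Wnt loss confuses this model when it precedes the toxicant. For example, prior endothelial Wls deletion can prevent detectable injury even while some hepatocytes retain Cyp2e1, leaving no repair to measure. Your mice had normal Wnt secretion for the first 48 hours, by which time CCl4 activation was over and necrosis was established. The inhibitor could not have prevented that damage.

Report ALT and AST from the pretreatment bleed as the usual baseline for your randomised arms. On coded slides, measure necrotic area as a fraction of tissue area and Ki67-positive hepatocytes as a fraction of all hepatocytes. Average the fields within each mouse, then fit treatment, day and their interaction.

If you add glutamine synthetase or Cyp2e1 staining, compare each arm with its matching oil group, because Wnt blockade can lower both without killing cells.

Lower proliferation with lingering necrosis would support slower recovery under the inhibitor. Since the drug acts throughout the body, it will not identify which cells supply the relevant Wnts.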